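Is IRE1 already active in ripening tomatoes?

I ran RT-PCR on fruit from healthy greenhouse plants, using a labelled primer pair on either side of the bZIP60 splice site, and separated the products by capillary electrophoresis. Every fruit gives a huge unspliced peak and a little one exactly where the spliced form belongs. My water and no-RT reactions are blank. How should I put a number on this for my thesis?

Best answer: First amplify tomato genomic DNA alongside your samples, matching conditions and unspliced input. PCR across bZIP60's double hairpin can produce a small, reproducible spliced-size peak from purely unspliced template, which your blanks lack. This is known from Arabidopsis, and the control will show whether tomato behaves similarly. Subtract its signal, and claim splicing only where samples exceed the mean of replicate genomic reactions by three standard deviations. If your huge peak is saturated, percentages will be inflated, so report background-corrected copies from a standard curve of in vitro transcribed spliced RNA.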